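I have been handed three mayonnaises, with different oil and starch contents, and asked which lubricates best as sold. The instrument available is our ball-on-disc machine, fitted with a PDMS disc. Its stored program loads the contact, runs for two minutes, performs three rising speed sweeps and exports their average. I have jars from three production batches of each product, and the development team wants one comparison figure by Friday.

The words "as sold" decide this. Mayonnaise is a semi-solid emulsion, and sliding may merge its droplets into an oil film that stays on the track. The stored program could therefore measure mostly broken mayonnaise. Friction would probably read low by a different amount for each recipe, so I cannot count on the error cancelling. My figure has to come from first sweeps on fresh material.

1. I will remove the two-minute preliminary run and export each sweep separately. Every replicate gets clean surfaces, a new aliquot, identical handling and rest, and three rising sweeps.

2. I will average friction at each speed by sweep number, first within batches and then across them, with the standard deviation across batches. The first-sweep mean becomes the representative Stribeck curve. The other two get their own panels.

3. Before smoothing or trimming, I will search each first sweep for a local dip. In spreads, one around 0.3–0.5 mm/s may signal coalescence, but it could lie elsewhere here. Anything beyond it may reflect altered sample.

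4. For every aliquot, I will calculate (μ₁ − μ₃)/μ₁ using peak friction in sweeps one and three. There is no standard size to assume. Little loss, a steady peak width and no dip would suggest shear stability.

5. I will compare first sweeps at the boundary peak and at 10 and 100 mm/s, chosen now. Those speeds fall within the proposed eating range, and a gap confined to the peak might go unnoticed in the mouth. I will also see whether later sweeps reorder the products.

6. I will run a stable Newtonian oil on a new disc. Similar drift would mean conditioning and cleaning discs before adding mayonnaise. If controls show that only the surfaces change, later sweeps are usable.

This reasoning rests mainly on curve shapes from model spreads, so I will examine my droplets under the microscope before and after sliding.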